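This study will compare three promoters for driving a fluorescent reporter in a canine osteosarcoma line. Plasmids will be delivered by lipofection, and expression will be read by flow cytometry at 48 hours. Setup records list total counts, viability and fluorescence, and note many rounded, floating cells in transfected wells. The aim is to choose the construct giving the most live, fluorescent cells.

The floating cells suggest lipofection-induced apoptosis, which could depress every construct's yield and which gating on survivors cannot repair. Wells will therefore receive 100 µM Q-VD-OPh, a pan-caspase inhibitor, from 20 minutes before complex addition through harvest, to improve survival and the expressing fraction. Benefit in canine cells is not established, so each construct will also be run with matched DMSO, all in triplicate. We will pool detached and adherent cells and rank promoters within each treatment by total count × viability × positive fraction among live cells.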